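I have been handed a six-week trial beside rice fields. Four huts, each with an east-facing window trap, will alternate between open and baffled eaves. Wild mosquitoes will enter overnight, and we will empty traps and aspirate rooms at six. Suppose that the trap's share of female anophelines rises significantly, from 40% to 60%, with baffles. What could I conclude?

This score judges one group against another that is exposed to the same intervention. Whenever that happens, a loss in the comparison group can pass for a gain in the group of interest. Immunologists meet it when mutant and normal B cells share a mouse: the mutants can seem to divide much faster partly because their normal neighbours have slowed.

My comparison group is the mosquitoes in the room. Baffles meant to stop them leaving might also discourage them from arriving. Six trapped and nine in the room gives 40%, while the same six with four in the room gives 60%. I could end up describing diverted escapees without having trapped one extra insect.

Other labs' findings vary, so I must check here before offering any mechanism. I'll tabulate trap, room and total counts per hut-night, and estimate baffled-to-open ratios with confidence intervals, allowing for hut, sleeper and date. If trap catches rise and the total holds, diversion is plausible. If only room catches change, I'll write that fewer were found in the room, possibly through restricted entry, with no demonstrated increase in capture.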